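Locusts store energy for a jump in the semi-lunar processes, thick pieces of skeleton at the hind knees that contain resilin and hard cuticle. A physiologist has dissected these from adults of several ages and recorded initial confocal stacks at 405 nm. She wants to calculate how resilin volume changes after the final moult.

A voxel's blue brightness is approximately B = aR + bC, where R and C are its resilin and chitinous cuticle contents. Cuticle fluoresces blue too, so unless a greatly exceeds b, B cannot identify R. A second signal dominated by resilin is then needed. Staining overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100 can supply it. Count dye-bright voxels (488 nm excitation, 520–580 nm emission) as resilin and leftover blue voxels (405 nm, 410–465 nm) as cuticle, then multiply by voxel volume. This nonspecific dye's validation covers only froghoppers and planthoppers, so first check locust staining against prior ultraviolet photographs.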